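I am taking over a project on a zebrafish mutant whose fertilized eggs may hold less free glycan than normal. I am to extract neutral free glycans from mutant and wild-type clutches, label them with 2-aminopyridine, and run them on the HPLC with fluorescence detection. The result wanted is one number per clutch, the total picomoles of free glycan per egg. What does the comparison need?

These signals arise because each free glycan takes up one fluorescent label at its reducing end. Summed peak area therefore tracks the number of labeled molecules.

Zebrafish egg glycans do call for care when enzymes are used to sequence them. Those assigned a Galβ1-4Gal cap can resist bovine testis galactosidase and almond fucosidase, a behavior noticed but not measured, so an unmoved peak cannot show that galactose or fucose is missing. My job, however, is a total with no digestion and no linkage assignments. A capped glycan is labeled and counted along with the rest, so the ordinary procedure applies.

1. I will collect several independent clutches per genotype at the same time after fertilization, and count equal numbers of healthy eggs from each. The clutch will be my replicate.
2. I will homogenize each sample and add a fixed amount of a reducing sugar standard that elutes clear of the egg peaks, to correct for losses.
3. I will precipitate the protein, recover the supernatant, isolate the neutral glycans and dry them, processing the genotypes together with a reagent blank.
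4. I will label everything in one batch and remove excess 2-aminopyridine thoroughly, since leftover reagent would inflate the signal.
5. I will inject the samples in mixed order, with a dilution series of a labeled standard to confirm that the detector response is linear.
6. I will integrate the same glycan window in every trace, leaving out the internal standard and anything found in the blank.
7. I will divide that area by the internal standard's area, multiply by the picomoles of standard added, and divide by the egg count.

I will then compare the genotype means with a confidence interval and report the difference in total free glycan, with no capped standard or extra digests needed.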